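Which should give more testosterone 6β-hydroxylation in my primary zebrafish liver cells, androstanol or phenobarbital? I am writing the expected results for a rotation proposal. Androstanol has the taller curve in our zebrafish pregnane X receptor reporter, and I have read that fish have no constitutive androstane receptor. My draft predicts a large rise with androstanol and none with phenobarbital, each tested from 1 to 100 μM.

That draft probably has the maxima backward, and your dose range would hide the error. Phenobarbital induces without that receptor, but needs around 1 mM for half its effect. At full effect, provisionally expect about twice androstanol's activity. Reporters indicate useful concentrations better than they predict maxima, possibly because hepatocytes break down steroids. The evidence is limited, so extend phenobarbital to 3 mM, expose for 48 hours, check viability and compare fitted plateaus. If androstanol lags, measure how much remains in the medium.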